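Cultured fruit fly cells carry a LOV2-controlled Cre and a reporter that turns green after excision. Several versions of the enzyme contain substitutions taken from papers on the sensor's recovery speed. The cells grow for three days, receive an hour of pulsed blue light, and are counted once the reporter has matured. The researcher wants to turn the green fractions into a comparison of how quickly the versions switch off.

An excised cell stays excised, so its colour records all activity since the enzyme first appeared. Let C be the measured conversion ceiling, L the dark rate, T the total culture time and R the light-driven rate. Then:

dark = C[1 − exp(−LT)]

light = C[1 − exp(−LT − ∫R dt)].

Because T spans days, even small L matters. Recovery mutations often increase L, so borrowing the parent's baseline would credit leak to illumination. Measure each version's dark fraction at matched time and temperature, report it, and exclude leaky or unresponsive versions.

Rearranging gives (light − dark)/(C − dark) = 1 − exp(−∫R dt).

For tight switches, the active fraction follows dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity. With saturated sites, R equals R0 times the binomial probability of at least x active subunits among four. Vary pulse spacing, fit koff and R0 per version, and compare koff ratios to the parent across x.

Expect ratios that may be far closer to one than isolated domains suggest. Support is limited and inconsistent, so verify both effects in these cells.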